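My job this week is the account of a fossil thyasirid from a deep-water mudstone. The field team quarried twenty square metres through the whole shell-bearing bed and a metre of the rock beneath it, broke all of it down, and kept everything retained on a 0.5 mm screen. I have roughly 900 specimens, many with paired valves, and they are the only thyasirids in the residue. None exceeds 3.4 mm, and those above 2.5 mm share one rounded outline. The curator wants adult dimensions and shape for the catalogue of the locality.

Can I take the top of this size range at face value? With living thyasirids, a pile of small shells can deceive. That happens when they all come from gear that scrapes the surface or takes small, shallow plugs of mud. Every station then shares one blind spot, and bigger, differently shaped individuals may go uncollected because they sit lower down or are thinly scattered. The remedy is to examine large volumes of sediment from depth, or else to hedge the description.

This collection, though, came from digging out the entire bed, and the rock below it, across a broad floor. An animal that died at the bottom of its burrow went onto the same screen as one at the surface. The bed also accumulated many generations, which gives uncommon large individuals ample opportunity to turn up. I see no route by which the collecting left them behind.

So I will measure and describe as usual. The catalogue will say that the species is small at this locality, reaching 3.4 mm, with a rounded adult outline.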